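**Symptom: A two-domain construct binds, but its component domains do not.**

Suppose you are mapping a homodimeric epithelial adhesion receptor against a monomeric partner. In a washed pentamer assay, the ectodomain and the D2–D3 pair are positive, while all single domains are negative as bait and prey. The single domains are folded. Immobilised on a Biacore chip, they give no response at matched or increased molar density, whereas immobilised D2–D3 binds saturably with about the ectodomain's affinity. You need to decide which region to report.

**Diagnosis.** The site belongs to the D2–D3 pair.

A multi-domain assignment is premature when it rests on plate negatives alone. An isolated domain of a homodimeric receptor can fail in both plate orientations yet show near-intact affinity once immobilised for surface plasmon resonance (SPR). Here, however, the Biacore measurements are that very test. The single domains are folded and fail on the chip even at increased density, while the pair binds in the same orientation. The ordinary reading is correct, and no further experiment is needed to make it.

**Action.** Prepare the report from the data you already hold.

1. Tabulate the bait and prey results for every construct, with the SPR result beside them.
2. List the capture levels. State that molar matching follows target capture = reference capture × construct mass / reference mass, and give the higher loadings used for the single domains.
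3. Show the reference-subtracted plateaus for D2–D3 and the ectodomain, fitted to R = Rmax × C / (KD + C). In this equation, C is the partner concentration, Rmax is the saturating response and KD is the dissociation constant. Present the two KD values together.
4. Enter each single domain as "no binding detected", along with the highest partner concentration injected. Do not fit an affinity to a flat trace.
5. Include the existing folding evidence, so that readers can see why the negatives are informative.
6. Describe the pair as the smallest tested fragment that retains near-intact affinity. Use this wording instead of saying that both domains touch the partner, which fragment mapping does not prove.

**Resolution.** Report D2–D3 as the binding region, and use that construct for the next stage of the project.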